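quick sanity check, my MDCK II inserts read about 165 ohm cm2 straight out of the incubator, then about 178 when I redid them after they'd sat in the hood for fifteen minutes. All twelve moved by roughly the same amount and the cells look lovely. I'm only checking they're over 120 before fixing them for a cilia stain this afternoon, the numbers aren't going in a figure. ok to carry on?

Yes, carry on. TEER rises as the medium cools, so a uniform increase of about 8% after fifteen minutes in the hood is what you'd expect. Both readings are comfortably above your cutoff of 120, and there's no need to measure again. Just pop them back in the incubator until you're ready to fix.

For the stain, use warm or room temperature PBS and pipette gently down the insert wall, since cilia can shear off under a direct stream.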